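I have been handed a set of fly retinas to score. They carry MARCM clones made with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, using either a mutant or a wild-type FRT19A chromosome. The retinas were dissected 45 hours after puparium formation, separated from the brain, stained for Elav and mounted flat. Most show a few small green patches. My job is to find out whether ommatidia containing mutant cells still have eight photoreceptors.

I should treat the green cells as clonal and count in the ordinary way.

I did stop to consider whether anything here could be green without belonging to a clone. That happens in larval eye-brain preparations of this genotype, where Bolwig's nerve, the larval optic nerve, is expected to express GFP despite Tub-Gal80. It runs through the optic stalk and past the lamina, so someone scoring projections can mistake it for a clonal axon. But these are isolated pupal retinas, and I am counting cell bodies within ommatidia. The stalk and brain are not on the slide, and that nerve has no cell bodies in the retina. I have nothing to exclude.

I will code the slides, find every intact ommatidium containing a green cell and count its Elav-positive photoreceptor nuclei through the full depth, leaving out the neighboring bristle neurons. For each animal, I will calculate the fraction of those ommatidia with a count other than eight. Then I will decode the slides and compare mutant with wild type.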